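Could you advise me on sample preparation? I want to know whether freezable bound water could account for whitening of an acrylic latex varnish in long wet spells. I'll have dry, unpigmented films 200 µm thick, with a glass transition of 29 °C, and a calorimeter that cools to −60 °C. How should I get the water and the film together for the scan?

You are asking a laboratory treatment to stand in for a long exposure. If the treatment ends too soon, anything that develops gradually gets recorded as something that never happens. A three-day test of the cancer drug carboplatin has this weakness: it can miss real differences in resistance, probably because cells that will die later are still counted as survivors.

For you, the gradual event is water collecting inside the varnish. An early scan could show no freezable bound water, and you would abandon your explanation without having tested it.

Give the films seven days submerged in excess deionized water at room temperature before loading them. Simply adding water to the pan and scanning, even with thermal cycling, tends to leave that peak absent and total bound water some 15–50% low, probably because entry is slow. Record dry masses first, and weigh spare pieces daily to see whether uptake levels off. Seal the soaked film hermetically, heat, cool and heat, then inspect the next cooling scan between −40 and −50 °C. Should that region be flat, try a longer soak before giving up the idea.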